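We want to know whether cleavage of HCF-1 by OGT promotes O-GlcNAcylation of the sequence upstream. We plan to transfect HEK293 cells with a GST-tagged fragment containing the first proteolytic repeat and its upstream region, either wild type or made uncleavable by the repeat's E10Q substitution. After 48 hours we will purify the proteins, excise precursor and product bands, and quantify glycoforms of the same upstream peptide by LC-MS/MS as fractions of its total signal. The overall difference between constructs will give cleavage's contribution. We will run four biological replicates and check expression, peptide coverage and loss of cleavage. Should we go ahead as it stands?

Our subtraction assumes that the two constructs differ only in whether they get cut, so we should see what else could separate them. GST dimerizes, and overexpression may stretch the supply of endogenous OGT, but both constructs share those conditions. Glycopeptides ionize differently from the bare peptide, which biases absolute occupancy, yet following the same upstream sequence keeps that bias comparable. Neither point would stop us.

The substitution is harder to dismiss. The repeat is also a docking site for OGT, with its threonine-rich half held in the TPR domain and its cleavage region lying in the same active site that transfers sugar. E10Q preserves that docking sequence while removing both a charge beside UDP-GlcNAc and the reaction that ends the encounter. The mutant could therefore hold OGT next to the upstream sites and increase their glycosylation, or occupy the active site and reduce it. Either effect could be as large as the one we want. Equal glycosylation might then conceal real stimulation by cleavage, and a difference might reflect binding alone. Our expression, coverage and cleavage checks would all pass regardless.

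Could the separate bands rescue us? Comparing the two precursors would hint at an effect of the mutation, since neither has been cut. However, the wild-type precursor is enriched for young molecules and those OGT hasn't met, while every product molecule has met it. After 48 hours of accumulation, more sugar on the product could simply record that history.

We shouldn't go ahead with the overall difference as our measure of cleavage's contribution. Instead, we'll run a short time course with purified OGT and bacterially made, unglycosylated fragments, using the same peptide readout on precursor and product to see whether sugar arrives before or after cutting. We'll keep E10Q, looking for divergence before appreciable cleavage, and add a threonine-region docking mutant to gauge how much binding alone matters. We can't predict the direction of the E10Q bias, but we're quite sure the present design couldn't distinguish it from cleavage.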